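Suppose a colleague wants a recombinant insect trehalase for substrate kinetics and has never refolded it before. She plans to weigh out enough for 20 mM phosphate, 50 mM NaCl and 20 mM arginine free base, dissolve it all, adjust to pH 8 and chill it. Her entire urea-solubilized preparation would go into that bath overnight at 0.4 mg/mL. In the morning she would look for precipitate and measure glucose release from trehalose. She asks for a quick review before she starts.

The weak point is that the whole preparation rides on an unexamined pH adjustment. Left alone, pH 8 phosphate at this strength rises by two units or more when arginine free base dissolves in it. That alkalinity can be part of what keeps a refolding protein from clumping, so routine neutralization may undo the benefit she wants from the additive. The experience behind this comes from a different enzyme, which makes it a reason to try both versions on trehalase.

She should adjust the phosphate and salt first, add 3.48 g/L arginine, and log both pH readings. Half of that buffer stays as it is, and half goes back to pH 8. Each half then receives a small dialysis bag holding the same amount of protein.

The next day she should measure turbidity and the total trehalase activity from each bag. Both reactions must run at one pH, or a difference in catalytic rate could pass for a difference in folding. Two failures would call for more dilute protein or another additive. Short of that, she should use the pH 8 bath unless the unadjusted one recovers more activity.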